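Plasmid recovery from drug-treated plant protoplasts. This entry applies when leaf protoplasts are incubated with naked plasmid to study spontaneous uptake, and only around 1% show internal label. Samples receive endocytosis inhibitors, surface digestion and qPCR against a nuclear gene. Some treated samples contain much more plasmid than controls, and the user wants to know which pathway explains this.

**Likely cause.** The drug may have damaged membranes in the majority that normally excludes plasmid. Digestion does not reliably clear this DNA, which can multiply the signal and conceal complete inhibition. Do not report a compensatory pathway yet.

**Check.** Determine the competent fraction, f, by confocal imaging after protease stripping. Include an impermeant dye, distinguishable from chlorophyll, while plasmid is present, and record the newly leaky fraction, d. Estimate k as plasmid fluorescence per leaky protoplast divided by that per competent one. The expected fold change is approximately the proportion of true uptake remaining plus kd/f. Thus, at equal brightness, 15% leakage adds about fifteen.

**Remedy.** Reduce doses until kd/f is far below the reduction you need to see. Otherwise, substitute drugs or isolate intact protoplasts. Repeat the titration for every source tissue, and name a pathway only after unrelated inhibitors consistently reduce internal plasmid.

**Confidence.** This advice extrapolates from limited mammalian evidence, and the safeguards are untested. Confirm that the extra plasmid label actually lies in dye-positive protoplasts.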